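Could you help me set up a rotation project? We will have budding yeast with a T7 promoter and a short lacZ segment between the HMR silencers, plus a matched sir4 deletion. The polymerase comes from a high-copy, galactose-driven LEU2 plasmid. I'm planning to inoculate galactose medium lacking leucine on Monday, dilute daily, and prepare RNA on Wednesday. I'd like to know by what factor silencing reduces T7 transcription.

Change Monday's medium to 2% raffinose, still without leucine. On Wednesday, at about OD600 0.7, add galactose to 2% and collect cells two hours later. Check that the deletion strain gives a strong signal, then divide its ACT1-normalized reporter RNA by the wild type's.

Expect something like 200-fold. Living in galactose brings the figure down to around 2.5-fold, an unexplained difference that would hide most of the block. Your original schedule is acceptable only if it matches the early result, so use the timed harvest and report it as two-hour repression.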